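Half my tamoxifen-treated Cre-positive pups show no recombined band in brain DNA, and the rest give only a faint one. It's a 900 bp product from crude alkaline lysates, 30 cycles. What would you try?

I'd suspect the PCR first, since 900 bp is long for fragmented alkaline lysate from lipid-rich brain.

1. Rerun lysates diluted 1:5 and 1:20 for 35 cycles, with a known recombined sample and a Cre-negative control. Also amplify an unrelated product of similar length. If that struggles too, the template is the problem.
2. Purify DNA with proteinase K and a column, and redesign for a 150 to 300 bp product.
3. If the band stays faint, dissect or sort the Cre-expressing population, since whole brain may dilute it. Quantify the recombined junction by calibrated qPCR, since measuring loss of the floxed exon can undercount deletion if excised DNA persists as circles.
4. If deletion really is low, use fresh, fully dissolved tamoxifen and dose pups directly, around 50 mg/kg for three days. Negatives clustering by litter or dosing day would point to delivery.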